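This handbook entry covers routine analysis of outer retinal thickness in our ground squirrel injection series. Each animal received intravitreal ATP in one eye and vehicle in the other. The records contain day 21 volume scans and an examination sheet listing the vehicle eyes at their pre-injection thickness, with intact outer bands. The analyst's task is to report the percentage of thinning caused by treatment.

The usual approach compares the treated eye with its fellow, and it understates damage whenever the fellow is also injured. That can happen with damaging doses of sodium nitroprusside, which require individual baselines and separate vehicle-only animals. This series used ATP, and its vehicle eyes are unchanged, so use the ordinary paired analysis.

1. Hide the treatment labels before grading, so that expectations cannot shift the layer boundaries.
2. Average outer retinal thickness over several matching locations in each eye, because one slice can miss a lesion.
3. Calculate percent thinning as 100 × (1 − ATP eye thickness/vehicle eye thickness). Working within an animal controls for age and season.
4. Report the mean and its confidence interval using one value per squirrel, since locations within an animal are not independent.
5. Record band disruption and the number of affected eyes, because a mean can conceal focal damage.
6. File the examination sheet with the result. Experience with ATP in this species is limited, and the sheet documents that the reference eyes stayed healthy.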